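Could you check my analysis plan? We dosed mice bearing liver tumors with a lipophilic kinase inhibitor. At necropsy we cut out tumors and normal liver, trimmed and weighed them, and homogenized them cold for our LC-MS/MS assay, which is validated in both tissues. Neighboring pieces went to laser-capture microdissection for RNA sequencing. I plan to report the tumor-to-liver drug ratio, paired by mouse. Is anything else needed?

Your plan is fine. Extra recovery checks are needed when drug is measured in laser-captured pieces, where handling and extraction can cost each tissue a different fraction. Those readings must be compared with homogenates from the same animals. Your laser-captured material went only to sequencing, and the drug concentrations already come from conventional homogenates, so there is nothing to rescale.

Divide tumor by liver concentration within each mouse. Average the log ratios, calculate a t-based confidence interval, and back-transform both to report the geometric mean ratio.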